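It is easy to assume that equal concentrations of alpha-1-antitrypsin are equal treatments. Yet medium from blood cells exposed to this protein curbs an inflammatory signal with some products and barely at all with others, probably because only some purifications leave a particular thiol free.

Equal doses of pentobarbital can differ too. Euthanising rats with one brand nearly abolishes their excised arteries' response to flow, while another preserves it, perhaps owing to additives. In both cases, how a product was made matters in ways that name and dose conceal.

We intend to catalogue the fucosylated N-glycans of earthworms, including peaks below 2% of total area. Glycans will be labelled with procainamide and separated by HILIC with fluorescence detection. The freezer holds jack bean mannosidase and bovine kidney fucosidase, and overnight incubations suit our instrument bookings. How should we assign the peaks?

A reagent extracted from tissue also bears the marks of its manufacture, which are readily mistaken for properties of the sample. Here that reagent is the fucosidase, and what purification can leave is up to about 0.2% β-N-acetylglucosaminidase. In long digests of insect glycans, this apparently removes terminal GlcNAc, allowing mannosidase to erase minor peaks that lack fucose. The same overcount is worth suspecting in earthworms. Because the suspect has a name, we can test for it directly instead of merely comparing brands.

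Build the assignments so that none rests on disappearance in a mixed digest. Treat separate aliquots with glucosaminidase, mannosidase and fucosidase, keeping one untreated. Incubate the fucosidase with a fucose-free, GlcNAc-terminated standard at the same substrate amount, dose and duration, where loss of GlcNAc would expose the side activity. Finally, admit a peak to the catalogue only when mass spectrometry shows fucose's 146.06 Da increment.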